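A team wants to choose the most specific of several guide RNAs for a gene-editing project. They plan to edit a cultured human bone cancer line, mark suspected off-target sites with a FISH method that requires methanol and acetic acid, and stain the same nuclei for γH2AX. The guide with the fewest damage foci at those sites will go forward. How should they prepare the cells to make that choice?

**1. The usual approach, fixing for FISH and then staining, can make a poor guide look clean. Why?**

Early exposure to the acid mixture can erase most γH2AX foci, and nearly all when damage is light. Extraction of histones is the likeliest reason, though injury to the antibody's binding site could also contribute.

**2. What should the team do instead?**

They should fix with cold methanol, block, and finish both antibody incubations. Acid fixation and FISH follow. A completed stain withstands the acid without crosslinking, with broadly similar counts but weaker contrast in damaged cells. Thresholds should therefore come from samples that have been through every step.

**3. When can they trust the ranking?**

Laboratories get differing results, so they must first test their antibody on untreated and mildly damaged cells, comparing counts and contrast after methanol only, acid then stain, and stain then acid. They should count again after FISH. If staining first retains the foci, they should process every guide that way and choose from those scores.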